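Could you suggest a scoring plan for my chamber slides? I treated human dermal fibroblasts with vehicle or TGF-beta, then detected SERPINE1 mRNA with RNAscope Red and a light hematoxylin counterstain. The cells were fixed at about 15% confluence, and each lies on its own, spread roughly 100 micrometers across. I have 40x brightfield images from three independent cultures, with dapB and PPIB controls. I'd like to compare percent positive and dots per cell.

You can score the brightfield images you already have. Red dots get lost when small cells with little cytoplasm are packed so tightly that dark nuclei fill the view, as in marrow. Such slides need the red product imaged by fluorescence before cells are called negative. Your fibroblasts are large and lie apart, so their dots are displayed against broad, pale cytoplasm.

First confirm that PPIB shows preserved RNA and that dapB is nearly blank. Use the dapB images to fix a dots-per-cell cutoff, for instance one that fewer than 1% of those cells reach, and apply it to both treatments.

Next, code the filenames so that you score blind. Sample fields by a fixed pattern, outline every complete cell, and count its dots. Record merged clusters separately, since they cannot be counted exactly. Cells below the cutoff should be listed as not detected.

Finally, summarize percent positive and dots per cell separately for each culture, and compare treatments using the three cultures as your replicates.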